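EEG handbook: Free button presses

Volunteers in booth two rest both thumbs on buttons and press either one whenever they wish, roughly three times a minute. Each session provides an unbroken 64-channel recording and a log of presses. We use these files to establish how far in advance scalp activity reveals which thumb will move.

1. Sample preceding EEG every 200 ms throughout waits, regardless of presses. Press-locked accuracy can rise early merely because EEG changes slowly.

2. Forecast left, right or neither over several horizons at natural frequencies. Require EEG to improve held-out log loss for thumb identity, since timing alone says nothing about side.

3. Compare press-locked curves with simulations having matched dynamics, where an independent, rate-matched random gate releases presses from thumb-associated states. Permuted labels lack the ramp that persistence creates.

Only simple models support this procedure, so try it on simulated data first.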